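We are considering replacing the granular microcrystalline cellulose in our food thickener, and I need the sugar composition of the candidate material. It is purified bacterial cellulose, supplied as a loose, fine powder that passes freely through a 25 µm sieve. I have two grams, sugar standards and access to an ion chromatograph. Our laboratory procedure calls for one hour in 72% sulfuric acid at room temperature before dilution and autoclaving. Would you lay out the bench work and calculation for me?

Your laboratory's procedure suits this sample. An hour can be too short for certain coarse, agglomerated microcrystalline grades, probably because acid moves slowly into their densely packed cellulose. Those grades give too little glucose and may need ball-milling and a four-hour swell. Your candidate is a fine bacterial cellulose with no coarse agglomerates, so go ahead with the ordinary hour.

1. Dry some powder to constant mass. Weigh three portions of about 5 mg into acid-resistant, autoclavable tubes, recording each mass accurately.
2. Wearing gloves and eye protection, pipette 50 µL of 72% (w/w) sulfuric acid onto each portion. Work it in until no dry powder remains.
3. Leave the tubes at room temperature for one hour, mixing now and then.
4. Slowly add 1.45 mL of water to each, taking care because the mixture warms.
5. Prepare known amounts of glucose, xylose and mannose at the same final acid strength. Autoclave these standards with the samples for one hour at 121 °C.
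6. Cool and centrifuge the tubes, and make the routine check for a pellet. Dilute the supernatants into your calibration range and run them on the chromatograph.
7. Find each sugar's fractional recovery by dividing its concentration in the autoclaved standard by its concentration before heating.
8. Multiply each sample concentration in mg/mL by the 1.50 mL volume, the dilution factor and the anhydro factor, which is 0.90 for glucose and mannose and 0.88 for xylose. Divide by both the dry mass in milligrams and the fractional recovery, then multiply by 100.
9. Report the mean and spread for each polymer, together with their sum as a percentage of the weighed powder.

Well-purified bacterial cellulose should be almost entirely glucan, so expect a total close to 100% with little or no xylose or mannose.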